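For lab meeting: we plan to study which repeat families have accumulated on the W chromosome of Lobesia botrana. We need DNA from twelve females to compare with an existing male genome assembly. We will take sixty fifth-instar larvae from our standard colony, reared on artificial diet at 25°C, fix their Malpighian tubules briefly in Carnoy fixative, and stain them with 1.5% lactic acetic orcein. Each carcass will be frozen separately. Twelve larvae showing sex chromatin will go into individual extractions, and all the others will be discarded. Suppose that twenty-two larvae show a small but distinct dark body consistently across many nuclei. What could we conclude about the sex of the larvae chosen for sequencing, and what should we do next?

In moths, sex chromatin consists of the many condensed copies of the W in polyploid nuclei, so the natural reading is that our positives are female. What we need to consider is whether a male could get among them.

Stain precipitate or an occasional chromatin clump shouldn't appear consistently across many nuclei, and nucleoli stain poorly with orcein. Small size isn't disqualifying either, since it depends on ploidy and on the size and composition of the W. Could we be seeing heterochromatin common to both sexes? Then we would expect nearly all sixty to be positive, rather than twenty-two.

Is twenty-two suspiciously few? Assuming an even sex ratio, we expect 60 × 0.5 = 30 females, with a standard deviation of √(60 × 0.5 × 0.5), or about 3.9. We are 30 − 22 = 8 short, roughly two standard deviations. Chance, a skewed sample or some poor preparations could explain that. It means we shouldn't call all the negatives male, but overlooking females costs us nothing when we need only twelve.

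A sex-chromosome rearrangement or a polymorphic heterochromatin block could produce positive males, though nothing stated about our colony suggests either. Because the extractions are individual, such an animal wouldn't contaminate the others, and it would stand out with Z coverage equal to autosomal coverage rather than half. Nor should the acidic fixative threaten our DNA, since only the tubules meet it and the carcasses are frozen separately.

We can therefore conclude with high confidence that the chosen larvae are W-bearing females. We should take the twelve clearest positives and go ahead with individual extraction and sequencing as planned.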